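At 30,000 × g, an extract of infected leaves gives a pellet that is easily dismissed as debris. Yet pathogen proteins associated with the plant's uptake vesicles are recovered mainly from there, probably because the compartments are larger than expected.

Geneticists have a digital equivalent. Dropping DNA positions that cannot be read in nearly every genome preferentially removes the variable ones, so populations look too uniform. In both cases, routine tidying selects against the very thing being sought.

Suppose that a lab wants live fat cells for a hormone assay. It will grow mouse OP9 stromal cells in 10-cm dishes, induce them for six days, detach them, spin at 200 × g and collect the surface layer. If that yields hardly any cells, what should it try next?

Here the tidying consists of abandoning the bottom of the tube. Like the leaf pellet or the rejected positions, that material goes unexamined, and the lab could blame its induction medium while binning its adipocytes.

Look in the pellet next. In day-six OP9 cultures it holds all stages, about 7–40 µm across, including many cells above 35 µm. Human marrow and mouse ear cultures can yield floating adipocytes, and why cultures differ remains unknown, so compare both fractions with an unspun sample before discarding either. Then sort gently by size. A micropillar array with 42 µm gaps and a one-fifteenth row shift deflects OP9 cells above about 19 µm. Calibrate it on your own cells, and stir and filter the input.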